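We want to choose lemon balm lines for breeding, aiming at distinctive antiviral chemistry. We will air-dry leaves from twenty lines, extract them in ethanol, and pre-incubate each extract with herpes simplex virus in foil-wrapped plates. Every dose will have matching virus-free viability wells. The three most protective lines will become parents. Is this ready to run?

Toxicity is the usual objection, but your virus-free wells cover it. My concern is that you will credit a whole mixture's activity to whatever is special about its source. An ordinary constituent with very high potency can create large differences between samples through tiny changes in its amount.

Here, chlorophyll breakdown can leave different amounts of pheophorbide A in each extract. You could overrate a line, and spend seasons breeding from it, because of how its leaves dried.

Traces of this pigment can account for all of a leaf extract's protection against an enveloped virus, and foil doesn't rule that out. Not every lab finds the same effect, so add a check before choosing parents. Measure the pigment in all twenty extracts against an authentic standard, using HPLC at 650 nm. In three independent runs, titrate pure pheophorbide A under your exact assay conditions, with closely spaced doses where the curve is steep.

Use that curve to predict protection from the pigment in each extract dose, diluting whenever the prediction nears 100%. Among lines exceeding 80% protection, prefer those that surpass their prediction by the most, provided the gap is larger than the combined uncertainty.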